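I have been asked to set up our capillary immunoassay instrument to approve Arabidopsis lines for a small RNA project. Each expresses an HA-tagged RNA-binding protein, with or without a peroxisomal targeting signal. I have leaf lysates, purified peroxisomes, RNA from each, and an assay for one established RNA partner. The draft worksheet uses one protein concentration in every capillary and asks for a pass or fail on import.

I must base the verdict on the partner RNA reaching peroxisomes only with the signal, across biological replicates, given comparable marker recovery and that RNA in both lysates. Peak area could fail good lines, because an HA fusion abundant in lysate can deliver efficiently yet barely register in peroxisomes, even with its own antibody. Capillaries cannot restore missing protein. I will run the fusion separately at a higher peroxisomal load than the marker, titrate that load and record both. The precedent is slim, so each construct gets its own test.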